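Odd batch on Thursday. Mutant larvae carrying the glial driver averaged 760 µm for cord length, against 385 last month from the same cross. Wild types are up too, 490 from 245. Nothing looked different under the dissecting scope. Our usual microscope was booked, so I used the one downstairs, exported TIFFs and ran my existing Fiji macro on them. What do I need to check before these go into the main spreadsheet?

Check the pixel calibration first. Mutants are up 1.97-fold and wild types 2.00-fold, while their ratio has barely moved (1.55 versus 1.57), so this is almost certainly a scale error. Most likely, your macro applies the usual microscope's scale to pixels half the size, owing to a different objective, zoom, camera or binning.

- Open an original file through Bio-Formats and compare its pixel size with the TIFF's under Image > Properties, since exporting can drop calibration or resize images.
- Search the macro for Set Scale, setVoxelSize or a fixed conversion factor, and clear any global scale in Fiji.
- Measure one cord by hand in the calibrated original. If it is still doubled, or you have no originals, image a stage micrometer downstairs with Thursday's settings, as the software may have recorded the wrong objective.

Then rerun the batch with the verified pixel size rather than dividing by two, because the true factor may not be exact. Inspect a few overlays too, since smoothing and size filters set in pixels will behave differently.

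You should get roughly 380 and 245 µm, in which case the data can go in, with the microscope and pixel size noted. Having the macro report pixel size beside every measurement will make this easy to spot next time.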